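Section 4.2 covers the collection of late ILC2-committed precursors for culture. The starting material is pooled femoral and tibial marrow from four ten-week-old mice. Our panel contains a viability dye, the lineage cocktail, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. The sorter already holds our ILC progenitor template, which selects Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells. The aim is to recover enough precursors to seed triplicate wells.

The saved template requires α4β7, which declines as IL17RB appears, so it misses many late precursors.

1. Gate live Lin⁻ CD127⁺ CD135⁻ singlets and delete the α4β7 gate, so that dim cells stay in.
2. Select ST2⁻ cells to remove ILC2s.
3. Keep IL18Rα⁺ cells, because this receptor outlasts commitment and fades only after ST2 appears.
4. Collect PD-1⁻ IL17RB⁺ cells, since earlier stages still carry PD-1. Set boundaries with fluorescence-minus-one controls.
5. Backgate onto α4β7 to measure what the old template would lose, as that fraction is not well established.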